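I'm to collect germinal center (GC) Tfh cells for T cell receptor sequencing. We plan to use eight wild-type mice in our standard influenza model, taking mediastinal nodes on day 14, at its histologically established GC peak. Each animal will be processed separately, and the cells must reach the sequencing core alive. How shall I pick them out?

I'd be letting surface markers stand for identity, which fails if I sample a stage where different cells wear them. With PD-1^hi CXCR5^hi cells, that can happen around days 6–7: GCs haven't formed and Bcl6 is only intermediate, so the name GC-Tfh comes too soon. Labs differ on this, and an early harvest would need checking against Bcl6 intensity and GC histology.

My only harvest, though, falls at a known GC peak in normal mice. That is when this gate holds the mature, Bcl6-high population it was meant for. I'll sort live, antigen-specific CD4+ CD44^hi PD-1^hi CXCR5^hi singlets in the ordinary way, one tube per mouse.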